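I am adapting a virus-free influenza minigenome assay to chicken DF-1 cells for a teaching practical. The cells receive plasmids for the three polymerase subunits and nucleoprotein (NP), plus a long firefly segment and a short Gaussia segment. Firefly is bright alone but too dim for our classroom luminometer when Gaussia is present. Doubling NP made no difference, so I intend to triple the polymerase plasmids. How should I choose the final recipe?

Triple NP along with the polymerase as your first candidate. NP that suffices now may fall short once polymerase rises, so polymerase alone could make firefly dimmer still. That expectation comes from human cells and its mechanism is unproven, so check it in DF-1.

Run replicates of baseline, extra NP, extra polymerase and both, with total DNA equalised using empty vector. Under each recipe, test the reporters separately and together. Divide every raw reading by its matching baseline reading. Then calculate R = (firefly together / Gaussia together) / (firefly alone / Gaussia alone) within each recipe. Values below one mean that competition favours Gaussia.

Choose the recipe by raw firefly in the mixed wells, because that is what your students must detect. R can improve merely because firefly alone has dropped, and its fold change will not tell you the gain in light.

Dim polymerase-only wells may be a real result. Judge the transfection by baseline wells, replicate agreement and a polymerase-independent control, and distrust R wherever firefly nears background.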